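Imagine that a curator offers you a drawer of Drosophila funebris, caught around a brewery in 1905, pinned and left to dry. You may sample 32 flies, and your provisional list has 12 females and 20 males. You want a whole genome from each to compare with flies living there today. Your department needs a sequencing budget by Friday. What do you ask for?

The DNA in that drawer is whatever survived each fly's death. Enzymes and microbes attack it while the body is moist, and a bigger body probably stays moist longer. A century in the same cabinet repairs nothing. That may be why weak libraries come mainly from females, although they have nearly twice the tissue, and why a one-milligram male can give you a good genome. Save your spare money for the little ones and you have probably insured the wrong flies.

So first, swap females for males wherever either will do. Just remember that a male gives you one X, at half depth.

Second, multiply each sex's count by its expected weak fraction, and add. Allow a third to a half for females and, as a precaution, a tenth for males. Your present list gives four to six plus two. Budget for six to eight top-ups, mostly for females.

Third, soak each intact fly in lysis buffer with proteinase K for two hours at 56°C, without shaking. Inserts will be around 50 bases, so buy paired 50-base reads.

Fourth, sequence lightly and reallocate using insert length, mapped fraction and duplication. Short inserts warn you especially of poor breadth.

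Fifth, after the full run, flag anything under 10× depth or 80% breadth. Add reads where unique molecules remain. If a genome stays weak, call the commonest base at each site and count one allele.

Now check your work. X depth over autosomal depth should be about one in females and a half in males. Look at variants private to one genome. If their A/T share is well above the modern level, roughly 55%, suspect deamination and drop them from rare-allele analyses.

Finally, compare autosomal quality between the sexes in this drawer. The evidence is thin, results differ among labs, and size has not been disentangled from sex. And please don't carry these rates over to frozen flies, loose legs or big beetles.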